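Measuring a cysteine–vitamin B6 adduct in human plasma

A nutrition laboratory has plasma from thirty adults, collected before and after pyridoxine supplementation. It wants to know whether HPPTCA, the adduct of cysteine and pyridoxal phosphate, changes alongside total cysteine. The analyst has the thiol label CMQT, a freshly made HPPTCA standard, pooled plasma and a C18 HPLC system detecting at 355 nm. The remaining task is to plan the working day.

Plan the day around a five-hour wait after adding acid. HPPTCA's instability invites rapid injection, but that misses much of its signal. Acid probably opens its sulfur-containing ring, and the remaining CMQT then slowly forms a stable derivative. Cysteine barely changes meanwhile and gives no warning.

Combine 50 µL plasma, 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. After 15 minutes, add 10 µL of 0.1 M CMQT. Five minutes later, add 10 µL of 3 M perchloric acid. **Let the mixture stand for five hours at room temperature, without chilling, neutralizing or removing reagent.** Centrifuge at 12,000 × g for ten minutes at 4 °C. The supernatants remain usable at room temperature for at least 48 hours.

Give calibrators, made in pooled plasma spiked with 1–100 µM, the same treatment. Plot peak heights after subtracting the pool's own signal.

These timings rest on one laboratory's work, so locate your own plateau with hourly injections of one preparation and a next-day check.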